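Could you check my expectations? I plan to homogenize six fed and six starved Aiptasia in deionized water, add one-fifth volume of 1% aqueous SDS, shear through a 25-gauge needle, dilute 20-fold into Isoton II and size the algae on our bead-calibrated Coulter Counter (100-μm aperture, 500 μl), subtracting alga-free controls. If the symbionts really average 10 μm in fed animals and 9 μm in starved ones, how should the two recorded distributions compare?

The deionized water catches my eye, because a Coulter Counter sizes cells from resistance pulses, and your calibration was presumably done in straight Isoton. What matters, though, is the liquid passing through the aperture. After a 20-fold dilution that is 95% Isoton, so even a completely salt-free homogenate would lower conductivity by only about 5%. If the instrument didn't compensate at all, that would shift apparent volume by roughly 5% and diameter by under 2%, or less than 0.2 μm. Both groups get the same dilution, so any such shift would apply equally and leave their ratio intact. Counts come from a metered 500 μl, and these cells are far above the detection limit of a 100-μm aperture, so you wouldn't lose any that way either. I'm comfortable with the water.

You should therefore see the fed distribution centred near 10 μm and the starved one near 9 μm. On a volume axis, those diameters correspond to about 520 and 380 fl, so the starved cells are roughly 27% smaller. The curves will probably overlap considerably, since symbionts vary in size within an animal, but with thousands of cells per sample the leftward shift should be easy to see. Normalize each background-subtracted histogram to its total to compare shapes, and take one mean diameter per anemone for a six-versus-six comparison. Your preparation should recover the 1 μm difference.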